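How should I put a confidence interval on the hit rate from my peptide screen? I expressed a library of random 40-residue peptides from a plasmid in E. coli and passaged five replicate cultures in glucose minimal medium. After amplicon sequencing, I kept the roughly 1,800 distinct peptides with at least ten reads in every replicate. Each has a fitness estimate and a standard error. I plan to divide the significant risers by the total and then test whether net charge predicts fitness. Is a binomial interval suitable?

Cluster the peptides by sequence similarity first, and calculate the binomial interval from counts of families. Mutation during propagation and uneven library construction can produce variants that differ by a residue or two. Those already in the starting pool reach all five cultures and can easily exceed ten reads, so your filter keeps them.

A single family can supply as much as a fifth of the sequences. If it rises, your hit rate is inflated, and if it falls, the rate is deflated. Either way the interval is too narrow. There is little evidence on how often families get that large, so measure yours as follows.

1. Count the mismatched residues between every pair of peptides, including the constant flanks. Use edit distance if lengths differ.
2. Plot these distances. Unrelated peptides differ at about L(1 − Σp²) positions, where L is the number of random positions and p represents the residue frequencies. For you that is about 38, so near matches are relatives.
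3. Run single-linkage clustering at a range of cutoffs and choose one where membership is stable. If no stable range appears, inspect alignments and report results at several cutoffs.
4. Tabulate family sizes and see how many risers belong to the largest families.
5. Represent each family by the member with the highest weight, w = 1/SE². Choosing the fittest would favor lucky measurements. Divide the significantly rising representatives by the number of families, base the interval on those counts, and report the sequence total too.
6. Test charge with family as a random effect. For R², collapse families to weighted means, Σwx/Σw, each with weight Σw. Many singletons shrink mixed-model residuals, so confirm the result using only representatives.

If all families are singletons, your original plan stands. In either case, the rate covers only detectable families, which probably favors less harmful peptides, and rising means only beating the population mean.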